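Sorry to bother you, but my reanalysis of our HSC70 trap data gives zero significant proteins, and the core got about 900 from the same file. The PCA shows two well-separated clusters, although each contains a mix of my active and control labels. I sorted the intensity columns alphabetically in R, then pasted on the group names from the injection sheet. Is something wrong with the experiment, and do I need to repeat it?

Your experiment is probably fine, and I wouldn't repeat it. Most likely the group names ended up on the wrong columns, because you sorted the columns alphabetically but pasted the labels in injection order. Each group would then contain both active and control samples, cancelling the differences. That explains the two clean clusters with mixed labels, and why the core got 900 hits from the same file.

To fix it:

- Reload the original file and make a sample table with the exact column name, group and replicate for each run.
- Match by name. If your matrix is mat and your table is meta, use meta <- meta[match(colnames(mat), meta$sample), ].
- Add stopifnot(identical(colnames(mat), as.character(meta$sample))) so that any future mismatch stops the script.
- Rebuild the design matrix, then rerun the PCA and statistics.

The quickest confirmation is to print your current column names beside the labels you assigned and compare them with the injection sheet. Watch for numbering, since alphabetical sorting puts sample10 before sample2. Once corrected, each cluster should contain one group, and your hits should largely overlap the core's, although the count may differ.

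If that doesn't resolve it, the pattern tells you where to look:

- If only one or two samples sit in the wrong cluster, suspect a tube swap or a typo, and compare your table with the core's annotation.
- If the clusters remain thoroughly mixed, color the PCA by prep date or run batch. If that explains them, include batch in the model.
- If the groups separate but you still get no hits, check that zeros became NA before log2 transformation, and ask the core for their filtering, imputation and FDR settings. Requiring values in every sample discards the best trap hits, which are often absent from controls.

Always take the labels from the sample records, since assigning them from the PCA clusters would make the test circular.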